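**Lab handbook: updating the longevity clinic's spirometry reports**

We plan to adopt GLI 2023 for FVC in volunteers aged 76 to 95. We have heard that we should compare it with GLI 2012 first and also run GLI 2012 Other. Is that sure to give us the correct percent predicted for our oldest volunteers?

No. It shows how results depend on the reference, but which is more accurate remains unsettled.

1. Compare both predictions across volunteers' ages, sexes and heights. GLI 2023 declines more slowly and eventually exceeds every 2012 group, lowering percent predicted even with European ancestry.
2. Multiply old percentages by old prediction / new prediction individually, because the shift varies between volunteers.
3. Add GLI 2012 Other, because it retains the 2012 age trajectory without ancestry assignment.
4. Report it together with GLI 2023, since using Other alone departs from the ATS/ERS recommendation.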